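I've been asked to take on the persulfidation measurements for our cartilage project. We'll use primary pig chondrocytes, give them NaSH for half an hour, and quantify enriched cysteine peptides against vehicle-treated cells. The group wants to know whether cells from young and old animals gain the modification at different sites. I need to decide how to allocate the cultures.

My first cultures go to a pilot of vehicle, NaSH and Na₂S₄, read with our actual peptide assay. The polysulfide is my positive control. Without this step, I could end up comparing two absent responses and deciding that age makes no difference.

That risk comes from HEK293 cells, where a 30-minute, 200 μM salt pulse measurably raises hardly any sites and polysulfide raises almost all that are quantified. I can't assume chondrocytes behave likewise. Results vary from lab to lab, and NaSH does increase total persulfidation in mouse tenocytes over a day. The cause of the difference is unknown, so I can't count on a longer incubation fixing things.

If nothing rises, I'll go through the reagents, enrichment and normalization. If only Na₂S₄ gives a rise, I'll try other NaSH concentrations and times, or look at total signal, before calling the cells unresponsive. If NaSH works, I'll describe it as a response to the salt, since trace polysulfide could contribute. Only then will I commit the young and old cultures.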